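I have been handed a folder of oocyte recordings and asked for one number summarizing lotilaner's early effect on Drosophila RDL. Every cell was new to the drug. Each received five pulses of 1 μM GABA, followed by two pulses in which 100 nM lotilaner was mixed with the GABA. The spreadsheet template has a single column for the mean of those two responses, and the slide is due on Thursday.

Lotilaner's first effect under these conditions runs opposite to its later one. This allosteric antagonist initially raises the peak to around 130% of control, then lowers the next to around 70%, whereas fipronil inhibits immediately. My mean could therefore suggest that nothing happened. I need two columns, each calculated as 100 × that pulse's peak / the last control peak, and I won't discard a tall first response as an artifact. The evidence for this pattern is slim, so I'll check it cell by cell and put both numbers on the slide.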